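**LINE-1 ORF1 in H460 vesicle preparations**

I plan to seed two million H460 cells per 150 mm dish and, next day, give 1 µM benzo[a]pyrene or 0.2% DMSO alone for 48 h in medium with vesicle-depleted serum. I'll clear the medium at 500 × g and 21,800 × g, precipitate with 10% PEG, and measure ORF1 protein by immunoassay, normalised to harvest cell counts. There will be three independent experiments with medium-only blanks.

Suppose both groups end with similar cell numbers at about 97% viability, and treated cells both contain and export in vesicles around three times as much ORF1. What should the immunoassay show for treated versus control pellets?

Treated pellets should show about three times as much ORF1 per cell as control pellets, after subtracting the medium-only blank.

Both groups go through the same clearing and PEG precipitation, so recovery should be similar, and the similar cell counts mean that normalisation barely changes the ratio. Benzo[a]pyrene could inflate the signal if it killed cells and released ORF1-containing debris, but that would require extra death in the treated dishes. Matching cell numbers and 97% viability in both groups argue against this, and the two spins remove dead cells and larger fragments. The roughly threefold rise therefore reflects greater vesicle export, in proportion to the rise in cellular ORF1.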